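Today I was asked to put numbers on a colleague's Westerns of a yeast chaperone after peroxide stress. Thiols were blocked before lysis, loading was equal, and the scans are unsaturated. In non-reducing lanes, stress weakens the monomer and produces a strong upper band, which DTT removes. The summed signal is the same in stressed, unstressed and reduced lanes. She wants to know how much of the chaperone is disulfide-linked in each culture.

I should use ordinary densitometry, dividing the background-corrected upper band by the total signal in its non-reducing lane. That ratio becomes unreliable when oxidation makes monomer invisible to the antibody, which shows up as upper bands gaining far less than the monomer loses. I would then need to reduce the protein after separation to find it. Here the lane totals agree with each other and with the reduced sample, so the lost monomer is accounted for. I'll calculate the ratio for every culture and send her the mean and spread.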